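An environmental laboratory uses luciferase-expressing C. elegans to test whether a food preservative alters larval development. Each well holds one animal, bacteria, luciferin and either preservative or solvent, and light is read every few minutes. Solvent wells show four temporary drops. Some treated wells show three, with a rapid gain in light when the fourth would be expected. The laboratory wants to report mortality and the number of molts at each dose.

Examine the heads of worms taken from the brightening wells before calculating either endpoint. The reason follows from what the reader detects.

Light depends on luciferin reaching the enzyme. Feeding supplies it, and molting interrupts feeding, so an ordinary molt produces a drop. Counting drops therefore works only while molts proceed normally. Vulval rupture raises the signal, but a rise can also replace the drop when pharyngeal cuticle fails to shed. Brightness alone thus establishes neither rupture nor death.

Anatomy separates these possibilities. Because shedding failure can depend on liquid culture, dosing fresh worms on agar could falsely exclude it. End the recording after the event and recover identified animals, including treated ones with normal records. By differential interference contrast, look for cuticle held through the mouth plug, a partly extracted pharynx, and vulval extrusion.

Then calculate attempted molts as completed molts plus confirmed shedding failures, assess death separately, and specify the medium. This association comes from a timing mutant and the added light is unexplained, so it needs this confirmation for any chemical.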